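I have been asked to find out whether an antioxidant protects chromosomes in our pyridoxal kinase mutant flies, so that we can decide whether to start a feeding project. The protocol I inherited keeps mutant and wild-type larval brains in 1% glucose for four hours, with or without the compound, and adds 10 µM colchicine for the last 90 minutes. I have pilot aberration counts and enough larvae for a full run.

Protection will be judged from metaphases, so I need good arrest first. Matching the handling won't ensure it, because in glucose roughly 40% of mutant mitotic cells keep their spindles through colchicine, while wild-type cells lose theirs. I'll put 1.7 mM tyrosine in every dish from the start, which should halve that fraction. Pyridoxal phosphate would also help, but it suppresses the breaks my antioxidant is supposed to prevent. Tyrosine appears to leave breakage alone, so my pilot counts remain usable. That evidence is thin, so I'll also score glucose-treated mutants without tyrosine, and I'll stain spare brains for tubulin.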